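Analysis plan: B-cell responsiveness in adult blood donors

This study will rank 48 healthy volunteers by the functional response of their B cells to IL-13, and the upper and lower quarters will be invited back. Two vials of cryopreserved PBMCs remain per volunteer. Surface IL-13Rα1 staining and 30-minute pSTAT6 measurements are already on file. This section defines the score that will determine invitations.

Negatively selected B cells will be cultured for 24 hours with and without 20 ng/mL IL-13. The primary score will be the CD23-positive percentage of live CD19 cells in the stimulated culture minus that in its time-matched control. Extreme scores will be confirmed from the second vial.

pSTAT6 will be secondary, because a donor-variable truncated IL-13Rα1 preserves phosphorylation while inhibiting later responses, and surface staining cannot distinguish it. Since donor evidence is sparse, we will plot both readouts to assess disagreement. Invitations will follow the CD23 score.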